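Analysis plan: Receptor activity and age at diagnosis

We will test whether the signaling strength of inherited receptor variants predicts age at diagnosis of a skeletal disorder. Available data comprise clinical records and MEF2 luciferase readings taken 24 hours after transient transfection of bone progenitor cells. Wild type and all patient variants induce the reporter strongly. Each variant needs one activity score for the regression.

A regression on the existing readings could wrongly conclude that activity is unrelated to age at diagnosis. Overexpressed receptors can reach a common ceiling within a day, giving nearly identical scores to variants that differ about threefold.

We will therefore obtain scores from new transfections lysed about 9 hours after mix addition, using 100 ng of receptor plasmid and 100 ng of reporter per well of a 24-well plate. The indirect route from membrane to reporter does not by itself justify waiting longer.

Because that timing has narrow support, a pilot will verify that signals exceed the neutral control and continue to increase afterward. We will harvest later if they are near baseline, and earlier or with less plasmid if they have flattened. The condition will be fixed before clinical data are linked.

Induction will equal receptor signal divided by the simultaneous control signal. The score will equal variant induction divided by wild-type induction, reported with its time and dose. Parallel immunoblots will check equal abundance. Age at diagnosis will be regressed on these scores alone.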